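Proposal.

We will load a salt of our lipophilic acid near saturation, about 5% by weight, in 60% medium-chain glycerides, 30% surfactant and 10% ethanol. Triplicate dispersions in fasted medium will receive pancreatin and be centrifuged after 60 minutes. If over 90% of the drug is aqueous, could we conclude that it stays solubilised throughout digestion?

Review. "Throughout" rests on one observation at the end. A system that repairs a disturbance can finish looking as though none occurred. Small clots injected into a rat's brain circulation block vessels, yet can disappear by the next day, by an unknown route.

Here, returning drug could conceal a large temporary loss, so the conclusion would not follow. Such formulations can be highest during dispersion and lowest just after digestion starts, when drug enters dense oil and precipitate. A salt can then climb back above 90%.

Please add samples just before enzyme and about 5 minutes afterwards. Inhibit lipase immediately, centrifuge identically and keep the settled oil out of the assay. Report that pair as the estimated range, alongside the endpoint.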